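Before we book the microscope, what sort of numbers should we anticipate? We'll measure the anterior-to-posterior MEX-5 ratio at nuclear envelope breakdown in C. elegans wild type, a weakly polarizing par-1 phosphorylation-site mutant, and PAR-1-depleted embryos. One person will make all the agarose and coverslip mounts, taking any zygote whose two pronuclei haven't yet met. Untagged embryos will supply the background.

Your middle group is the hard one to forecast, because it has a partly working system that you'll disturb while it is doing its job. An intact system can often ride out a disturbance, and a disabled one has little to lose. One that barely works may be sensitive, perhaps through lacking a backup, however consistent the operator is.

Expect wild type to be clearly above one and the depleted embryos near one. The mutant should fall between, but may be erratic, since your rule admits zygotes that are still establishing polarity when the coverslip compresses them. The evidence is limited to one such mutant, and gives no size or direction for the effect. With both references looking tidy, you could easily mistake that scatter for incomplete penetrance.

For a number you can interpret, allow the embryos to polarize before they leave the mother. Replace "two pronuclei that haven't met" with "maternal pronucleus already migrating, or later, when compression begins". Prepare the 2% pad first, dissect in M9, mount at once, and stage in transmitted light, recording the delay. Use that criterion in all three groups before seeing any fluorescence. Drop embryos that are too young, uncertain or past envelope breakdown, and dissect again whenever that leaves none.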